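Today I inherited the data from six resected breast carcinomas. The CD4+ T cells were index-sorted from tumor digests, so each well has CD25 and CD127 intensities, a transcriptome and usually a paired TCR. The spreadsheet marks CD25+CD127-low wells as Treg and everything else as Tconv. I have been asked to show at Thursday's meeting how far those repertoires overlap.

That "everything else" includes CD25+CD127+ cells. In breast tumors these can be activated and Treg-like, so their shared clones could masquerade as overlap between lineages. I will split them out, since deleting them would hide a possible intermediate. The evidence is thin, so I will check their FOXP3, CCR8, LAYN and CTLA4 against each tumor's Tregs and CD25-negative cells. Then I will compare all three repertoire pairs per patient and sum the within-Treg frequencies of clones shared with each other group. The spreadsheet's grouping becomes a sensitivity analysis.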